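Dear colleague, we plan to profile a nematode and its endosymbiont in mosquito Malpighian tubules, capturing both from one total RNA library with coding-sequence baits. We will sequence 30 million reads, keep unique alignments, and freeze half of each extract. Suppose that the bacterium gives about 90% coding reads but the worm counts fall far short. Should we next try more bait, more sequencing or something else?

Reply: You would be asking one enrichment to work equally for two very different organisms, while looking only at filtered output. A separation can be clean for one target and dirty for another, and a filter that discards the contaminant makes that look like simple low yield.

In your case the likely contaminant is rRNA, whose repeated loci produce the multimapping reads that you drop. You might blame weak baits and buy more without touching the problem.

Good bacterial capture doesn't show that a eukaryote can do without poly(A) selection. From total RNA, as little as 20-30% of nematode-mapped reads may be countable, and scarce worms do worst. This doesn't happen in every lab, so diagnose it first. Remap your lowest-burden sample to mosquito, worm and bacterium together, restore the multimappers, and measure the coding and rRNA shares.

If rRNA dominates, thaw the reserved extract, select poly(A) RNA, and build new libraries for worm capture. That should bring the coding share to about half, and your original libraries will still serve for the bacterium. Screen the baits against worm and host rRNA too, but don't count on that as a cure, because the source of the carryover is unresolved. If rebuilding proves impossible, allow roughly two to six times the sequencing that selected libraries would need.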